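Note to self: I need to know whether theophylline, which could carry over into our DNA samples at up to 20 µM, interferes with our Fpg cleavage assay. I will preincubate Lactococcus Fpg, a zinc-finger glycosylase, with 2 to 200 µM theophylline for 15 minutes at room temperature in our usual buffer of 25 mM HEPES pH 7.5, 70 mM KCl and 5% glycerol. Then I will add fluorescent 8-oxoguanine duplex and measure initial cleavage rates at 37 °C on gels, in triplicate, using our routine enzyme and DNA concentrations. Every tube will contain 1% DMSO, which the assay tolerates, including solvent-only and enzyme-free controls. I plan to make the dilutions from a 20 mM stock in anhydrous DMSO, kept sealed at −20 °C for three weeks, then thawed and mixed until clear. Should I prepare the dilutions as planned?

My highest concentration, 200 µM, is a hundredfold dilution of the stock, which gives exactly 1% DMSO and reaches ten times the worst carryover. The lower concentrations get the same solvent, so the series covers what I need, provided the stock still contains what I put in it.

Could three weeks in DMSO have changed it? DMSO can oxidize thiols to disulfides, and those can attack the cysteines of a zinc finger, making an old solution inhibitory when a fresh one is not. But theophylline has no sulfur. It is a stable methylxanthine, and it has been kept dry, sealed and frozen. Freezing could have left crystals or an uneven concentration, but mixing until clear deals with both. Nor should it precipitate in buffer, since it dissolves in water at tens of millimolar.

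At pH 7.5 theophylline is mostly uncharged, and 200 µM cannot appreciably shift 25 mM HEPES. It is also far too weak a ligand to pull zinc away from four cysteines. As a purine it might compete weakly for the lesion pocket or associate with the duplex, but that would be real interference, and my routine enzyme and DNA concentrations are the right ones for judging whether it matters. Any activity lost simply by standing for 15 minutes will also be lost in the solvent control.

Could the readout hide inhibition? An endpoint might, because a slowed reaction can catch up, but I am measuring initial rates. Theophylline absorbs near 270 nm, well away from the usual fluorescent labels, and the gel separates it from the DNA before I compare bands. The enzyme-free tubes cover cleavage that has nothing to do with Fpg.

I expect little or no effect at 20 µM, although only the measurement can settle that. I am much more confident that the test will be fair, and weighing out a fresh stock would remove no plausible source of error. I will prepare the dilutions as planned.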